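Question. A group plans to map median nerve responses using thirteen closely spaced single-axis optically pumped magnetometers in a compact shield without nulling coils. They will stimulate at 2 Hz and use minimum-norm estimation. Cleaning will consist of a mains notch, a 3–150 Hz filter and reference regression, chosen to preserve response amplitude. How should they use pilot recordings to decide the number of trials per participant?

Model answer. The trial budget will rest on a pipeline selected for how much signal it leaves. Yet the averaging needed in any measurement depends on signal relative to noise. Gentle processing can be expensive if the noise it spares outweighs the signal it saves.

Here, regression can leave strong interference that is nearly uniform across the cluster. First-order homogeneous field correction (HFC) removes that component, along with roughly half the response's sensor amplitude, so the group's criterion would exclude it. Their pilot could then overstate the trials required. With noise independent between trials, signal-to-noise ratio (SNR) grows as the square root of trial count, and recovering a twofold deficit takes four times the recording.

They should therefore settle the pipeline first, including HFC provisionally, because the smaller response may be the clearer one. After rejecting bad channels and regressing references, they should apply HFC to data and lead field, and invert at a rank three below the channel count. The same pilot trials should also be analysed without it. SNR is the absolute difference between the means of a 3 ms N20m window and a −200 to −100 ms baseline, divided by the baseline standard deviation. If HFC raises it across participants and the maximum stays near the central sulcus, they should adopt HFC and set the trial count from its SNR on held-out pilot trials.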